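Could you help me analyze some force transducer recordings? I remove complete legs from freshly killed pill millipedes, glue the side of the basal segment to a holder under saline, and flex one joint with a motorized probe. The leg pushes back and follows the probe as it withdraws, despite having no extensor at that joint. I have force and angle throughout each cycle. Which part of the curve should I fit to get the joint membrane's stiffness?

Hold off on fitting, because your probe may be loading trapped hemolymph. A narrow coxa can keep a severed leg filled, so flexion generates pressure that registers as stiffness. Repeat the same sweep after cutting off the coxa and remounting. A sharp fall in restoring torque points to hydraulics. Then test the joint alone, with both adjacent segments cut at mid-length and their openings clear of glue. Torque that persists supports elasticity, and its loss when you slit the ventral membrane, sparing the hinge, implicates that membrane. Since dissection can itself weaken joints, confirm with sweeps at controlled internal pressures.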